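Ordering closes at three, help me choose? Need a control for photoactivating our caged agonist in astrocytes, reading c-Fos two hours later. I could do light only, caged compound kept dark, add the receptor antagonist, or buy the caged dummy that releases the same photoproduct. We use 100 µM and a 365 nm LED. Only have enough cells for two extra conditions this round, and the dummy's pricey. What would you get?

Skip the dummy this round. Assuming you already have an untreated baseline, I'd run the caged compound kept dark and the full uncaging treatment plus antagonist, so order the antagonist if you need it.

The dark condition catches free agonist or residual activity, which matters because 1% contamination at 100 µM gives you 1 µM agonist. The antagonist condition keeps both the UV and the photoproduct, so if c-Fos falls to baseline, neither is likely to explain the signal alone. Add it 15 to 30 minutes before illumination and leave it in until harvest, at a dose sufficient to compete with the released agonist.

If c-Fos persists despite a good block, run light only next, since 365 nm exposure can induce it. Buy the dummy if light alone is clean. If there's no selective antagonist, use light only in that slot now.

Keep the exposure brief, shield the dark wells from stray light, and handle all wells identically, because a medium change alone can induce c-Fos in astrocytes.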